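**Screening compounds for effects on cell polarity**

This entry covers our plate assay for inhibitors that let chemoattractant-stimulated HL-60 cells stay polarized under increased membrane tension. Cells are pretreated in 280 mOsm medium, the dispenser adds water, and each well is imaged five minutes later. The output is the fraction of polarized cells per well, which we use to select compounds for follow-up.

Membrane tension rises appreciably only once dilution exceeds what the cells can buffer. At 140 mOsm, even untreated cells may stay polarized, making inactive compounds look protective.

1. **Run a dilution series on vehicle-treated cells, including 70 mOsm.** Expect tension to increase and polarity to fail there. Outcomes are mixed across labs, so verify this locally.
2. **Dispense V(C₀/C − 1) of water containing chemoattractant and vehicle at their working concentrations.** V is well volume, C₀ is initial osmolarity and C is the target. Plain water would also weaken stimulation.
3. **Measure tether force in companion dishes, following individual cells from baseline to five minutes.** Neither calculated swelling nor appearance establishes a tension increase.
4. **Screen at the mildest dose with a reproducible force increase, maintaining compound concentrations.** Harsher shocks add unrelated effects.
5. **Set aside plates whose vehicle wells remain polarized.** Their shock was probably buffered.
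6. **Retest hits with 40% radial stretch against cells plated on pre-stretched substrate.** This raises tension without altering osmolarity.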